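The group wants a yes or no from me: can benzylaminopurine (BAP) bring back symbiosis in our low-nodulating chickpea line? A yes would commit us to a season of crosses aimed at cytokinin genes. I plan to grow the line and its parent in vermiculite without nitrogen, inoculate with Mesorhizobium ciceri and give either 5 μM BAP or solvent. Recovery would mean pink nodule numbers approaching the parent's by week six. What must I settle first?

I need a better definition of recovery. Chickpea responds to BAP by making pseudonodules with no rhizobial infection, and at this dose they are pink inside by four weeks of age. The evidence for that colour is only what the eye sees, and I can't assume our line will match. Still, I could end up recommending a season's work on the strength of uninfected swellings.

First, each genotype gets uninoculated BAP pots and uninoculated solvent pots, alongside the inoculated ones already planned.

Second, I'll wait for mature structures before halving them and logging colour. Young pseudonodules aren't pink, so an early look would falsely reassure me.

Third, I'll embed a few from each group in 3% agarose, take 100 μm sections and stain with 0.05% toluidine blue at pH 4.4. The parent's true nodules should show large, dark purple cells. Pseudonodules have smaller cells with no stain inside.

Fourth, I need a fallback, since the dye doesn't identify rhizobia and might miss a thin infection in this line. If I'm unsure, or uninoculated roots look infected, I'll give structures 5 minutes in 1% sodium hypochlorite, rinse, crush and culture on Bergersen's Modified Medium at 28°C for 48 hours. The isolates then go onto sterile-grown seedlings of the parent, which can nodulate properly. Colonies alone mean little, as pink pseudonodules yield bacteria that fail to nodulate. Isolates from true nodules must produce nodules for the test to count. Contamination would mean cleaning up and starting again.

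Fifth, if pink occurs only in infected nodules, I can keep the colour count. Otherwise I'll section a random sample from each inoculated BAP plant and multiply its total by the fraction infected. How well that performs on mixed roots has yet to be shown, so I'll report the raw counts too.

I'll recommend the crosses only if BAP raises the line's number of infected nodules.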